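One proteasome subtype carries the β5i subunit yet keeps working at an inhibitor dose that silences β5i elsewhere, possibly because a neighboring subunit changes the site. Anyone calibrating PR-957 on the most sensitive subtype therefore undercounts β5i activity. I take from this reading that a dose established on the easiest target can make harder ones disappear.

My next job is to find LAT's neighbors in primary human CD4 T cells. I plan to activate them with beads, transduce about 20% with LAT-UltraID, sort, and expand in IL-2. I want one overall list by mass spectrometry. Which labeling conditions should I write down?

If I copy 50 µM biotin for 10 minutes, cell lines become my sensitive subtype. Expanded T cells can give no detectable labeling that way, and I would miss real partners. The proteasomes tell me nothing about duration, though. Needing hours is a separate fact about these cells.

I'll start at 500 µM for 16 hours in normal biotin-containing medium, reserving 2-hour windows for any later time course. My pilot will cross 50 and 500 µM with both times, alongside no-added-biotin and GFP-UltraID controls. I'll take the least exposure that gives a distinct LAT pattern, provided viability, CD69 and cytokine production are unchanged.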